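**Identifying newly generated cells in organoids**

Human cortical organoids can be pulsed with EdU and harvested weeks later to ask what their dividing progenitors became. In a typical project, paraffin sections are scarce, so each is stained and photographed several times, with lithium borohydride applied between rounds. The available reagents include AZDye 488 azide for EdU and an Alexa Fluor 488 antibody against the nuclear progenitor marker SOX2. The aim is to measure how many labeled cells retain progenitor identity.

The order of staining decides whether this measurement is meaningful. Detecting EdU first seems reasonable because green antibody conjugates bleach readily. Clicked AZDye 488, however, can withstand repeated borohydride exposure. It then reappears in the SOX2 image and makes labeled neurons resemble progenitors.

Image SOX2 first. Apply lithium borohydride at 1 mg/mL for 15 minutes, and photograph the section to confirm that the signal has cleared. Then click for 30 minutes in PBS containing 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. The preceding bleach does not noticeably hinder this reaction. From then on, green belongs to EdU, and every further antibody needs a spectrally separate channel. Align rounds using a persistent DNA stain.

Resistance to bleaching is known only qualitatively, from paraffin-embedded mouse tissue. Check organoid material by bleaching a clicked section and comparing intensities at matched settings:

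Residual fraction = (post-bleach − background) / (pre-bleach − background).

Unless controls demonstrate removal, overlap obtained by reusing the EdU channel cannot be interpreted.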